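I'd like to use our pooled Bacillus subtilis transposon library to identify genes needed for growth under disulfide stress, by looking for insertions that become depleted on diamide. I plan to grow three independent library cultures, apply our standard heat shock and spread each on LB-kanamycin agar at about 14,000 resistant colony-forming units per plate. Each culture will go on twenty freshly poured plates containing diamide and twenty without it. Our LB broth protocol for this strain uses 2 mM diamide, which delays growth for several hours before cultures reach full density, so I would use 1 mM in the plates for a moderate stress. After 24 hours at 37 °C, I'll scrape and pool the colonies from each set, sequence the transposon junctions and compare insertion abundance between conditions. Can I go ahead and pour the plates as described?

The number I'd question is 1 mM, because halving the broth concentration only gives a milder stress if the cells experience it in the same way. Diamide is used up as it oxidises thiols. In broth, millions of cells per millilitre keep reducing those thiols again and so consume it together. A delay of several hours followed by full growth is just what you'd expect if they wait until they have cleared enough of it. It doesn't show that they can grow at 2 mM, or even at 1 mM.

Now think about your plate. You have 14,000 cells on roughly 25 mL of agar, so there is vastly more diamide per cell, and whatever an isolated cell consumes is replaced by diffusion. The temporary exposure in broth could become a sustained one. Some diamide will react with the medium, but we can't count on that removing enough, especially in fresh plates.

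Nor will a harder stress keep improving the screen. Depletion becomes clearer only while sensitive mutants fail and ordinary cells still form colonies. Beyond that point, neutral insertions disappear by chance and you mostly sequence rare survivors. A longer incubation won't recover cells that have died. I think that is a substantial risk at 1 mM, although I can't predict the cutoff from the broth result.

The rest worries me much less. Twenty plates give you about 280,000 colonies per culture and condition, which is ample for this genome provided most survive. Three independent cultures will help separate reproducible depletion from noise. Kanamycin and the heat shock are common to both arms, so their direct effects should largely cancel. Heat could change diamide tolerance, but any trial using the same treatment will take that into account.

So hold off on the full batch and run a small plate titration first. Try 0, 0.05, 0.1, 0.2, 0.5 and 1 mM with the heat-shocked library at your intended density, plus a dilution you can count, and read them at 24 hours. Add the diamide to cooled agar and keep plate age the same as in the real screen. Then pour the full set at the concentration that gives visibly smaller colonies while keeping their number close to the control.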